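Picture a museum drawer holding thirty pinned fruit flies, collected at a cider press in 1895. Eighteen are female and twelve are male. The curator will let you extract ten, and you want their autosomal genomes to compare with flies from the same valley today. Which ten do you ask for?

Ask for males. You may want the females for their extra tissue, but preservation seems to count for more. A larger fly probably dries more slowly, giving its DNA longer to decay, whereas a one-milligram male this old can still yield a good genome. If you must take females, give them most of your spare sequencing budget. Allow for a third to a half being weak, against a tenth of males. The evidence is thin and varies between labs, so sequence lightly first and compare the sexes yourself before spending the rest.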